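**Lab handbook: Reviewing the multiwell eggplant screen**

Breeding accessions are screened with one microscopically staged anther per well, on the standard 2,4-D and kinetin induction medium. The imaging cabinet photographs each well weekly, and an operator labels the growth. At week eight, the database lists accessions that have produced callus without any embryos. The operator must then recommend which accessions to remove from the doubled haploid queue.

1. Hold these accessions, because the medium itself can steer well-staged anthers into callus. Extra wells are unlikely to help.
2. Replate fresh anthers on 2.2 g/L MS with vitamins, 15 g/L sucrose, 2 mg/L zeatin riboside and 7 g/L Gelrite, which can give direct embryos within a month.
3. Include standard-medium controls, using three replicates of 15 anthers per accession and medium, because support for the alternative is limited.
4. Label embryos and callus separately before recommending removal, since total growth hides the difference.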